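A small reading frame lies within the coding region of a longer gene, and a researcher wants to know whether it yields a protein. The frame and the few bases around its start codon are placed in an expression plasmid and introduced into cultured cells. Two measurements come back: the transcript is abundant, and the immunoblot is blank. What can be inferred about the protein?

Most people would first try to stabilize the product, assuming that a transcript's first AUG must be translated. Consider, however, what makes a band. At steady state, approximately,

protein = M × L × R × P / D,

where M is mRNA abundance, L is the ribosome loading rate per transcript, R is the fraction reaching the start, P is their probability of initiating there, and D is the protein's decay constant.

Trimming away upstream AUGs raises R. But P can depend on native sequence well upstream of the Kozak context, and the same trimming discards it. If P falls more than R rises, output drops, possibly below detection, without any change in D.

The controls follow directly. Compare the minimal construct with one carrying the entire native leader, which tests the net effect, and one carrying that leader without its AUGs, which recovers R. Measure mRNA to account for M. To probe P, tag a downstream product in another frame in every construct, since skipping raises it as the microprotein falls.

These terms vary between systems: the leader's benefit with plasmids can shrink with transfected mRNA and invert in extracts. Its mechanism and generality are unknown, so compare using your intended delivery route.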